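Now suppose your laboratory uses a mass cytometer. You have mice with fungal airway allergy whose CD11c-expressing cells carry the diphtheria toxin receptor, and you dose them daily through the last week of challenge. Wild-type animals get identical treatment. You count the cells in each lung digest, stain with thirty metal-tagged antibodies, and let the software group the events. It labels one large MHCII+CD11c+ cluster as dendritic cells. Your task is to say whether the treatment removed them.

That cluster may not shrink at all, even when depletion succeeds. CD64+ inflammatory DCs can increase as conventional DCs die, and any instrument that pools them will hide the exchange. Selecting CD11b+ cells still pools them.

So split the cluster into XCR1+ cDC1s, CD26-high Mgl2+ cDC2s, CD26-low CD64+ inflammatory DCs and the remainder. Convert frequencies to numbers using your digest counts. For each, take one minus the ratio of the transgenic mean to the control mean. Judge success on the two conventional subsets, and check whether inflammatory gains explain the steady total.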